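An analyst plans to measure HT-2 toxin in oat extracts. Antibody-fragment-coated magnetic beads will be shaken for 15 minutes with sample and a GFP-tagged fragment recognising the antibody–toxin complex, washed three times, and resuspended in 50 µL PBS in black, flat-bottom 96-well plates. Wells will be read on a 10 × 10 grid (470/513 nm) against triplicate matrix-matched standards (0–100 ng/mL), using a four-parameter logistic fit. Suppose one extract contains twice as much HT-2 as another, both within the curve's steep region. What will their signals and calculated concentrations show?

Let's start with what makes the light. The GFP fragment binds the antibody–toxin complex, so more HT-2 leaves more fluorescence on the washed beads. We have a rising curve, unlike the usual competitive assay for a small molecule.

Plate fluorimetry ordinarily assumes a clear, uniform solution, whereas our beads settle and absorb light. Could the grid misrepresent them? Across a well roughly 6 mm wide, we sample about every 0.6 mm, with a spot typically around a millimetre across. We would need tight clumps that differ systematically between samples and standards to bias the result. With resuspended beads, averaging 100 positions handles unevenness well, and equal bead loads give similar optical losses throughout.

We also have oat extract in place of clean buffer, and it could fluoresce or interfere with binding. Three washes remove most soluble fluorescent material, while matrix-matched standards carry the remaining background and binding effects into the calibration. Our two extracts would have to differ substantially from that matrix to upset the comparison, and nothing suggests they do.

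So we expect the richer extract to give a clearly higher signal and a calculated concentration about twice the other's. The raw signal need not double, because it includes background and follows a saturating curve. Inverting the four-parameter fit accounts for both, and the steep region is where we recover that twofold difference most reliably.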